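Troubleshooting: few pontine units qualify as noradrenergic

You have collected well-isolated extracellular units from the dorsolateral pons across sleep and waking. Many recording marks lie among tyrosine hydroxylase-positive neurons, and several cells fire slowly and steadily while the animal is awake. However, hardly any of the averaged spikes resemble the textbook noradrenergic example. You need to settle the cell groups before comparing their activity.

Most people first relax the width cutoff or search harder for notches. A looser cutoff admits more ordinary spikes whose phases have lengthened together, and many putative noradrenergic spikes have no notch to find.

Instead, test whether the trough is late for the length of the first phase. Display identically filtered averages (0.3–3 kHz) with the main peak positive, and mark onset the same way on each. Calculate D3/D2, where D3 runs from onset to the trough after the peak and D2 runs from onset to the intervening baseline crossing. Expect about 1.5 for ordinary spikes of any width, and treat values over about 1.7 as candidates.

If ordinary spikes fall far from 1.5, recheck your landmarks and filter. The cutoff has not been independently confirmed, so adjust it to the break in your own histogram without consulting sleep-related firing. If there is no break, leave the waveforms unclassified.

Shape alone overcounts, so also require a site among stained neurons before calling a cell putative noradrenergic. Use juxtacellular labeling when you need certainty.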